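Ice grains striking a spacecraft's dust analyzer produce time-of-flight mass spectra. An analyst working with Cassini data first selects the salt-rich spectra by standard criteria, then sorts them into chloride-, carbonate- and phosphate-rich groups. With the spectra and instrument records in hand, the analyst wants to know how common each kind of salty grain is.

**1. Which group will simple counting probably shortchange?**

Phosphate will suffer. Spectra triggered by Na⁺ lack that defining line, and only the other two groups have clusters that still mark them as salty.

**2. What is the remedy?**

Confirm that phosphate detections concentrate in impact-triggered spectra, then take every subtype count and the salt-rich total from that mode alone. Expect phosphate's share to nearly triple.

**3. Is the cause certain?**

No, it is inferred from few detections. Check by searching ion-triggered spectra outside the class for peaks at 125, 165 and 187 u.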